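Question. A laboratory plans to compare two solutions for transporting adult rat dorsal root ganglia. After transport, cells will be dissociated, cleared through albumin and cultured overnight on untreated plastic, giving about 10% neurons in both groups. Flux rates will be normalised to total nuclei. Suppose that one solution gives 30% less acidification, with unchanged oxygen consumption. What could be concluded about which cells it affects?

Model answer. The result would be a change in a total, with no label showing its source. It is tempting to assign such a change to the most plentiful component, but abundance is a poor guide when contributions per unit are far apart, and a component cannot lose more signal than it supplied.

The tempting story here is that glycolytic glia suffer while respiring neurons are spared. Yet the limited evidence from such cultures is that non-neuronal cells contribute minimally to either rate, probably because neurons are so much larger. The fall is thus more likely neuronal, and the laboratory could wrongly approve the solution as leaving neurons unaffected.

Attribution should not require purification. For each solution, wash the poorly adherent neurons from sister wells shortly after plating, and assay these alongside intact wells next day. Confirm by NeuN and DAPI staining that many non-neuronal cells remain. After subtracting background, calculate their share as (washed rate / mixed rate) × (non-neuronal count in mixed wells / non-neuronal count in washed wells). A share far below 30% could not account for the fall, and would support an effect on neurons.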